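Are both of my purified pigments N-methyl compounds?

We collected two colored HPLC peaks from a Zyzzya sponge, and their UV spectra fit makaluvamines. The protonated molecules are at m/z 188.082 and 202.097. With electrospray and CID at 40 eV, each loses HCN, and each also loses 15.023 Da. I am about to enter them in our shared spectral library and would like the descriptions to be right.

Fragment spectra arise when collisions heat an ion, and that ion can reorganize before it breaks. The pyrroloiminoquinone core apparently does so, releasing •CH₃ or CH₄ even when the molecule never had a methyl group. Your shared loss thus establishes methylation for neither pigment.

Your precursors are more informative. After checking calibration with a known compound, compare them with 188.0818 for the protonated unmethylated makaluvamine core and 202.0975 for its methyl homologue. Only the heavier pigment has the extra CH₂.

Look for CH₃NO loss alongside HCN to support the class, then overlay the spectra. If fragments retaining the core also differ by 14.0157 Da, and no other substituent explains that carbon, enter the heavier pigment as "putative N-methyl" and the lighter as "putatively unmethylated". Otherwise, leave them unassigned until you have a reference match.

This approach has had little validation, so run makaluvamines I (methyl-free) and A (N-methyl) with your settings. Name a specific isomer only after matching both its retention time and its spectrum, or obtaining NMR data.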